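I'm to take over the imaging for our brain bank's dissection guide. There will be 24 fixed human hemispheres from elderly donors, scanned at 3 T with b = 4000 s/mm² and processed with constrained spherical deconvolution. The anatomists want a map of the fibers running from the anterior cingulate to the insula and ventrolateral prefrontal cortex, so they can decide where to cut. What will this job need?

I shouldn't hand over a blank map as evidence of no fibers. In living people, constant-solid-angle tracking often loses these routes where anterior–posterior orientations dominate deep frontal white matter. Neither that failure nor its remedy is established for my tissue and model, so I'll look first. I'll track from a 5 mm diameter seed at the cingulate sulcus tip, and if both routes show reliably, I'm done.

If they don't, my first attempt will be reweighting. I'll align the hemispheres' voxels and orientations and get the standard deviation across donors for every direction in every voxel. In the deep frontal crossing region of each native scan, I'll divide the amplitudes by those values, with a floor near zero, then restore voxel totals and retrack unchanged.

I'll also need a simply flattened version for comparison. Does reweighting better favor my two targets over a lateral area that tracers barely label? If so, I'll keep it, and if not, I'll try a sharper fit. Any reweighted map goes to the anatomists with its uncorrected twin and the macaque tracer anatomy.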